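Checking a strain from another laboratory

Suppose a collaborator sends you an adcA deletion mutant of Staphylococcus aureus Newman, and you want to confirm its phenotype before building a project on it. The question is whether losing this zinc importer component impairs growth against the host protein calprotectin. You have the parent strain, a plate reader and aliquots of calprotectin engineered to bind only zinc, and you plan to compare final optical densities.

Obtain wild-type calprotectin for this confirmation. In Newman, at 480 µg/ml in a tryptic soy broth and buffer mixture, the zinc-only protein makes an adcA mutant grow worse than its parent, whereas wild-type protein, with two zinc-binding sites, produces no detectable defect. Your aliquots could therefore "confirm" a phenotype that native calprotectin does not give.

Grow both strains across wild-type doses, divide each optical density by that strain's protein-free value, and compare mutant with parent. Record any variant separately, since it creates a different metal environment. Enter the wild-type result as the strain's calprotectin phenotype.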